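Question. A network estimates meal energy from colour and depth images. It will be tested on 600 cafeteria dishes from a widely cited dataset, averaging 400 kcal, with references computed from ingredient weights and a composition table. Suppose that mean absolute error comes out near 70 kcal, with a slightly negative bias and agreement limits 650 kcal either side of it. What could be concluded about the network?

Model answer. The residuals compare a prediction with a total assembled from recorded quantities, and either may be wrong. A few huge recording errors raise an average modestly but a standard deviation enormously.

These figures fit that pattern. One dressing weight inflated by 8,000 kcal would turn a 70 kcal standard deviation into about 330, producing such limits and pulling the bias downward. Calling the network useless for individual meals would therefore be premature, although it might really fail badly on a few dishes.

No verdict is possible until the references are audited, by someone who hasn't seen the predictions. That person should seek impossible totals, unusual ingredient weights and sums that disagree, then consult the photographs. Corrections need independent evidence, and a large residual alone never justifies removal. Recompute the affected nutrients, rescore the same predictions, and report error and limits under both original and corrected labels, with the numbers changed or excluded.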